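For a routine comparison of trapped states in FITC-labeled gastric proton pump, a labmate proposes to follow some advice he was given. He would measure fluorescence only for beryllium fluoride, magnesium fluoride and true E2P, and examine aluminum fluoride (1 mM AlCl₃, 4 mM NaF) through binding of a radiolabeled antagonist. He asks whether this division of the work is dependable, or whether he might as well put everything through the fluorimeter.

A quick run of everything would make aluminum fluoride look like a dramatically different conformation, on evidence that may well be an artifact. It lowers this enzyme's FITC signal steeply, whereas E2P and beryllium fluoride add about 8% and magnesium fluoride removes about 8%. Inhibition looks essentially normal throughout, so it would raise no alarm.

The advice is a reasonable way around the problem, although it does not explain the drop. Antagonist binding does give usable results in his aluminum mixture. What it describes is the pump with antagonist bound, so he cannot treat it as a fourth point on the fluorescence scale. If he needs the antagonist-free state, he should use a structural method without antagonist.

For the optical work, he should make E2P with 5 mM each of MgCl₂ and phosphate. He should compare it with 1 mM BeSO₄, 4 mM NaF and 1 mM MgCl₂, and separately with 5 mM MgCl₂ and 10 mM NaF. I would approve the divided plan, with the binding results reported separately.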